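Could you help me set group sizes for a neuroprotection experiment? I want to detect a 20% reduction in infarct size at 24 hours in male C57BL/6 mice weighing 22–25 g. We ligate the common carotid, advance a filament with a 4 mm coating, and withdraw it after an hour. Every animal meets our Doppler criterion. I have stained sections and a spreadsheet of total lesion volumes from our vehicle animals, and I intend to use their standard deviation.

Before using that standard deviation, look at your posterior sections for hippocampal and thalamic infarcts. Roughly half of C57BL/6 mice lack the link from the basilar to the posterior cerebral artery. Your ligature can starve that territory, and your long coating can block the artery's origin. Affected animals have about twice the lesion, even with an acceptable Doppler trace, so your spread may largely reflect anatomy.

Run a fresh pilot with three changes together. Insert through the external carotid stump, keeping the common and internal carotids open. Tie the pterygopalatine artery during occlusion, since collateral flow otherwise leaves infarcts variable. Switch to a 0.23 mm filament coated for 1.5 mm.

Confirm a flow drop above 80%. Support for this approach is limited and other laboratories' findings are mixed, so verify that posterior structures are spared.

Calculate infarct percentage as 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume. For 80% power at a two-sided 5% level, you need approximately 16 × (SD / (0.20 × mean))² mice per group, plus an allowance for losses.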